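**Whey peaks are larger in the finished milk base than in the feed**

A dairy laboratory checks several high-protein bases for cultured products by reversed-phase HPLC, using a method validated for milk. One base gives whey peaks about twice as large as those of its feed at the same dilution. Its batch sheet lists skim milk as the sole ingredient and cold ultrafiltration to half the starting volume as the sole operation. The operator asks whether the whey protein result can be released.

**Diagnosis.** Enlarged whey peaks are suspect when a base has been treated with transglutaminase. Cross-linked products probably emerge together with the whey proteins, so the signal can climb while monomers fall, and electrophoresis is needed to judge survival. This batch received no enzyme. Ultrafiltration retains the major whey proteins while removing water and small solutes, so halving the volume should roughly double their concentration. The increase can be taken at face value.

**Action.** Confirm that the check standard passes and that the peaks lie within the calibrated range. Dilute and reinject if they exceed it. Read the concentrations from the normal curves and apply the dilution factor.

If a recovery figure is wanted, multiply the base concentration by the base volume and divide by the corresponding product for the feed. A value near one means the protein was retained. For a poor balance, look at volume records, mixing and membrane leakage.

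**Release.** Issue the HPLC result once routine quality checks pass. This batch needs no confirmatory gel.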